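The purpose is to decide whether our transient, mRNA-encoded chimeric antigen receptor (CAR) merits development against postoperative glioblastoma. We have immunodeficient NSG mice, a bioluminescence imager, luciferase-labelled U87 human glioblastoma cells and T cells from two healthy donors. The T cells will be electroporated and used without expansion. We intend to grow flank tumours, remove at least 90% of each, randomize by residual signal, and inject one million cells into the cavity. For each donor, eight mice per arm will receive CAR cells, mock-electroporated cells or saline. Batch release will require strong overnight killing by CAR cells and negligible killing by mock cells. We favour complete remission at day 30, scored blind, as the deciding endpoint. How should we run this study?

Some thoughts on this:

The CAR will fade within about a week as its mRNA decays, but the T cells carrying it can persist in NSG mice, so we need to consider what else could produce remission by day 30. Surgery is one candidate, since removing 99% of a tumour leaves a tenth as much as removing 90%. Randomizing by residual signal spreads that variation across arms, and saline reveals surgical cures. Leftover mouse innate immunity is likewise shared by every arm.

The mock cells are harder to dismiss. Both products retain their native T cell receptors, and our donors are presumably HLA-mismatched to U87. Typically, a few percent of T cells recognize a mismatched individual's cells. Even 1% would put ten thousand potential responders in the cavity. That fraction could kill almost nothing overnight and pass batch release, yet seven doublings would take it past our entire injected dose. Thirty days allows ample time, with tumour antigen present and no host lymphocytes competing, and surgery leaves only a small target.

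Both T cell arms could therefore reach remission through allogeneic rejection after the CAR has gone. The mock arm would expose this, but could not rescue the endpoint. If six of eight mock mice cleared their tumours, even eight of eight CAR mice would be statistically indistinguishable. We might then abandon a useful receptor because of a response that patients' own cells would not mount. A second donor offers little protection, since both could respond. Timing helps more, because CAR killing should peak before those rare clones have multiplied.

We should keep the arms and randomization, but image every two or three days and make the deciding endpoint the blinded change in tumour signal over the first week, comparing CAR with mock within each donor. Day 30 remission becomes secondary, informing durability only if mock tumours keep pace with saline. Late rejection is far from certain, but plausible enough that development should not hang on that day.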